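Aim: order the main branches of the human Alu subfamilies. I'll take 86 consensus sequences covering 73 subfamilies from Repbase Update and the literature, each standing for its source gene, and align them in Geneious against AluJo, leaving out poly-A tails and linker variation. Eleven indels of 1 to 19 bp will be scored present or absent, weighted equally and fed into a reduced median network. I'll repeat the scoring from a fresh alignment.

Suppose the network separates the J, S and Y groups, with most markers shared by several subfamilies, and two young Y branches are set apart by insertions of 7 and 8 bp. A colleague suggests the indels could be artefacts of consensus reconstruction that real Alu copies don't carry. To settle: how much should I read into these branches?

A subfamily consensus takes the majority state at each position across many genomic copies. Mutations acquired after insertion are scattered among copies and drop out, while features inherited from the source gene remain. An insertion therefore normally enters a consensus only when most of the contributing copies carry it.

Could reconstruction still have invented these markers? It is least reliable at rapidly mutating CpG sites, which mainly produce substitutions, and in variable A-rich runs, the worst of which are excluded with the tails and linker. A stray single-base gap is conceivable, but majority calling has no plausible way to add 7 or 8 bases that the copies lack. Most markers also occur in several subfamilies, so errors would have to recur at the same positions and happen to follow the J, S and Y divisions.

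The branches can be read as real source-gene lineages. Rooted on AluJo, they support the broad order J, then S, then Y, with the two insertions marking distinct young lineages within Y.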